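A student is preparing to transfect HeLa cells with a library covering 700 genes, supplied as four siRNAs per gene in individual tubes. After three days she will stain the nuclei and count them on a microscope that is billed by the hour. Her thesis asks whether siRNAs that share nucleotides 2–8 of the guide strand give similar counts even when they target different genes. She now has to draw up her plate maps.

Question 1. Most people would start by giving every siRNA its own well. When is that a poor use of wells?

Answer. It can be wasteful when the only goal is to rank genes. Four pooled siRNAs can give scores as reproducible as their separate average with a quarter of the wells. One then runs duplicate pools and puts spare wells toward new sequences. Findings vary among laboratories, so one should test both formats on some genes against an independent library.

Question 2. Does that reasoning apply to her thesis?

Answer. It does not. Nucleotides 2–8 form the seed, which drives much off-target silencing, and she needs a measurement for each sequence. Pooling would blend four seeds into one count and dilute the effects she wants to study.

Question 3. How should she proceed?

Answer. She should plate the siRNAs individually as usual, run two independent replicates, and normalize log counts within plates. After averaging each sequence's replicates, she can ask whether siRNAs against different genes agree more closely when they share a seed.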